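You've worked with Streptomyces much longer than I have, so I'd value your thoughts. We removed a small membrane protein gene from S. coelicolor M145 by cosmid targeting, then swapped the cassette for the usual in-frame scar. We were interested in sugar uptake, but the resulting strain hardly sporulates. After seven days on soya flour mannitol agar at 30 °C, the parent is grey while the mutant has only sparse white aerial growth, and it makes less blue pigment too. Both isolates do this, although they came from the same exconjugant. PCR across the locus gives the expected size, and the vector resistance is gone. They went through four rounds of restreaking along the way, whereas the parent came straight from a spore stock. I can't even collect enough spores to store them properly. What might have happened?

My first suspicion is a secondary mutation, inherited from that exconjugant or acquired during restreaking. S. coelicolor readily loses large stretches of its chromosome ends, often affecting sporulation and pigment. Check for chloramphenicol sensitivity and arginine auxotrophy against M145, although normal results won't exclude this.

The gene could also genuinely affect development, or the scar could disturb a neighbour. Introduce the gene with its promoter on pSET152, alongside empty vector. Rescue implicates your gene. Otherwise, sequence the strain and remake it from three independent exconjugants, passaging the parent alongside. If those share the defect, examine the neighbours. Plate your cassette-marked intermediate too, if you kept it.

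Before any more restreaking, grow mycelium in TSB for about two days and freeze it in 20% glycerol at −80 °C. You don't need spores.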